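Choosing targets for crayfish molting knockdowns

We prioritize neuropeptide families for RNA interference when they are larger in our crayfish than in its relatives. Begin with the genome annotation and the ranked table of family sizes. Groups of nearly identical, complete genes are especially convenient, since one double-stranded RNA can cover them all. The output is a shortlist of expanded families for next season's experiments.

1. Align the flanks of near-identical genes first. An apparent expansion can be one gene within a repeatedly integrated DNA virus, despite introns and conserved motifs.
2. Extend any shared sequence to its ends and search the consensus for viral polymerase, capsid and envelope genes, to establish what was copied.
3. Divide its nonoverlapping matched length in the assembly by its own length. A result near the gene count suggests one gene per element.
4. Confirm each gene's location, set virus-borne copies aside in every species, and rerank, so that the shortlist reflects host expansions.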